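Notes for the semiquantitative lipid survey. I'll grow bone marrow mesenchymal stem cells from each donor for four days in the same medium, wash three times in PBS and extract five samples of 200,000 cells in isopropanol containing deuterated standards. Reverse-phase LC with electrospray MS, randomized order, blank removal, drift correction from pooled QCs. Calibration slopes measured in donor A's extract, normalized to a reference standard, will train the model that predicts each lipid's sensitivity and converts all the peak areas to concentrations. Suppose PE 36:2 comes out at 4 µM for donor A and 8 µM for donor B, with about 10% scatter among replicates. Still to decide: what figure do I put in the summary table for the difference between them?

My first thought is that the calibration comes from donor A alone, so I am assuming that PE 36:2 responds similarly in donor B's extract. Coeluting compounds can suppress or enhance electrospray, and pooled QCs would not correct a donor-specific effect. To create this whole difference, though, the response of PE 36:2 relative to its standard would have to double between donors. These are equal numbers of the same cell type, grown in the same medium, washed and extracted identically, so the matrices should be very similar. Chromatography spreads out the competing lipids, and the deuterated standards absorb shared changes in recovery and ionization. I would roughly expect a residual effect of 10 to 20%, far short of twofold, and similar standard peak areas in the two donors would support that.

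I also wonder about the model's predicted sensitivity, which could be appreciably wrong for any one lipid. But I am comparing the same lipid in both donors, so the same factor enters both concentrations and cancels in their ratio, as long as the response is linear. It could shift the values of 4 and 8 µM together while leaving the fold difference intact. That makes the ratio more dependable than the absolute gap of 4 µM.

With 10% scatter and five samples each, the ratio has a standard error of about 6%, giving a rough 95% interval of 1.7 to 2.3. That describes replicate precision for these two cultures.

I would enter PE 36:2 as about 2.0-fold higher in donor B than in donor A, per equal cell number, with that interval alongside. I would list 4 and 8 µM as semiquantitative extract concentrations.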